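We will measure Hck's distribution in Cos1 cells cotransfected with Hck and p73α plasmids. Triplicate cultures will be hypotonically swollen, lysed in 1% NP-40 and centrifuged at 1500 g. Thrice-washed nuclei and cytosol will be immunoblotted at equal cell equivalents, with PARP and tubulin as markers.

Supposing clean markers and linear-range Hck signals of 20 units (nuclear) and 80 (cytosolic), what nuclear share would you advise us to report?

Because loading is by cell equivalents, the signals can be added directly, giving 20/(20 + 80), or 20%.

Hck is lipid-anchored, so undissolved membranes could inflate the nuclear signal without carrying tubulin. However, 1% NP-40 supplies about 10 mg of detergent per mL, against roughly 0.1 mg of lipid per million cells, so it should not run out at ordinary cell densities. Small detergent-resistant fragments generally need far more than 1500 g to sediment. Some could cling to nuclei, but explaining the whole signal would require a fifth of the Hck to persist there through three washes. Soluble carryover is negligible, since retaining roughly 5% of the liquid per wash leaves about 0.01%.

Conversely, free Hck could leak from nuclei during handling while chromatin-bound PARP remains. A true share of 30% would require a third of the nuclear pool to escape. Nothing here indicates such a loss, although the method does measure Hck retained by isolated nuclei, which the wording should reflect.

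The appropriate report is that about 20% of recovered Hck was in the nuclear fraction of cotransfected Cos1 cells, with the triplicate spread and marker blots shown. The remaining 80% is in a fraction containing both cytosol and solubilised membranes.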